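A drug that touches two contributors to a result will have both effects entered under its advertised action. S0859 is applied to neurons to inhibit bicarbonate transporters, but it can also shut down GABA-A receptors. Changes in network activity may then be assigned to transport, and vehicle controls won't expose the mistake.

JNJ303 blocks a potassium current in mammalian hearts. In zebrafish it prolongs the action potential while hardly blocking that channel, probably by acting on something still unidentified. Measuring total duration in more hearts would only make the wrong attribution look more precise.

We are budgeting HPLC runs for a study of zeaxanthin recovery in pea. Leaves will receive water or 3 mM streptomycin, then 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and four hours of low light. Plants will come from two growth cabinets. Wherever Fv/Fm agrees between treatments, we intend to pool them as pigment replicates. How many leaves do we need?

Pooling assumes that the inhibitor has no second consequence, and judges this by a measure that may miss one. Here epoxidation is the overlooked process, like the GABA-A receptor, and Fv/Fm is the undiscriminating summary. A pooled mean would overstate normal zeaxanthin retention, and a treatment effect would be mistaken for scatter.

Streptomycin delays epoxidation after mild stress even where Fv/Fm is indistinguishable, and nuclear encoding doesn't shield the epoxidase. The delay appears indirect, possibly a response to halted photosystem II repair, so it must be assessed in leaves. Evidence for its size is thin.

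1. Keep the treatments separate, with both represented in each cabinet.
2. Run a pilot, measuring violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z).
3. Calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z).
4. Use its variance to choose enough leaves to resolve ten percentage points.
5. Budget that number per treatment before exposure, at its end, and at each recovery time through four hours.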